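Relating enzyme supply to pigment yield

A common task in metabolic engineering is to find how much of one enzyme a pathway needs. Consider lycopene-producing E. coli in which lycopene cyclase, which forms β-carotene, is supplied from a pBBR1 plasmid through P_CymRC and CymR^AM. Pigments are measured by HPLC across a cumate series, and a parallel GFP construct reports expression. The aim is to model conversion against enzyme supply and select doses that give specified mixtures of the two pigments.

A model fitted directly to these data could mistake a property of the switch for a property of the pathway. If uninduced cells are assigned zero cyclase, conversion will appear to need almost no enzyme, and lycopene-rich mixtures may seem unattainable. On pBBR1, the S110G and A171V substitutions of CymR^AM raise basal expression and shorten the adjustable range. Curve fitting cannot recover expression levels that the circuit never reaches.

The main remedy is to restore both Ser110 and Ala171. Retain P_CymRC and the engineered cassette with its codon-optimized repressor gene. The resulting CymR^GV circuit is expected to leak less than either the evolved or the canonical one. Reverting only position 171 is insufficient, since S110G also weakens repression.

Begin validation by comparing the three circuits on one backbone in the production host. Support for the ranking is limited to pBBR1 in two species. An unexpected order calls for residue swaps in both directions, which separate protein effects from those of codons and promoter.

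Next, titrate from a few micromolar to about 200 µM cumate, including solvent alone and adding higher doses if output is still climbing. Express the reporter signal as (fluorescence − blank fluorescence)/(OD600 − blank OD600). Evaluate the floor, the ceiling and the graded interval individually.

Test the off state by western blot and then by product formation, comparing β-carotene in uninduced cells with that in a cyclase-free strain. Enzyme too scarce to detect can still make product. If this prevents the desired mixtures, try integrating the circuit in single copy and measure again.

Because the repressor may itself alter host physiology, also measure growth and lycopene with an empty circuit and a circuit-free backbone, both with and without cumate.

Finally, repeat the pigment series with the validated circuit. Fit conversion against measured expression, retaining the measured baseline, and choose doses within the graded interval.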